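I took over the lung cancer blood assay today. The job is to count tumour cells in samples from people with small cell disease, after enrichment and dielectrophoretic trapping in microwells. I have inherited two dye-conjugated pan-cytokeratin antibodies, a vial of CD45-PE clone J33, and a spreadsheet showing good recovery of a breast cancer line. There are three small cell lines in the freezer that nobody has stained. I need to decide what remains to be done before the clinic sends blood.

First I will switch to unlabelled cytokeratin primaries and a bright secondary. Small cell tumours can carry very little cytokeratin, and pooled direct conjugates could miss about nine in ten such cells. Recognising more isoforms does not guarantee enough light, whereas several secondaries on each primary multiply the signal. The breast line tells me little about this risk.

That means replacing J33 too. It is mouse IgG1, like my primaries, so the secondary would turn leukocytes green. I need the IgG2a CD45 clone 5B1 and an IgG1-specific secondary, since a general anti-mouse reagent would bind both subclasses.

My bench sequence will be as follows.

1. I will trap, fix and permeabilise the cells, then work at room temperature in PBS with 1% BSA, 0.05% Tween 20 and Fc block.
2. I will apply CK3-6H5, AE1 and AE3 for 30 minutes, initially at 5 µg/mL, and wash three times.
3. Next come 20 minutes in Alexa Fluor 488 anti-mouse IgG1 (10 µg/mL), 5B1-PE (about 1:11) and DAPI (0.5 µg/mL), and another three washes.
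4. I will image all three lung lines. The faintest, along with unspiked blood and a sample lacking cytokeratin primaries, will determine my final concentrations, exposures and cutoffs.
5. I will make replicate spikes of roughly 10, 100 and 1,000 cells per line and score nucleated cells with cytokeratin but no CD45. Percentage recovery is 100 × detected / spiked, and counts should rise linearly with input.

I may still miss a quarter to a half of the dim cells. If recovery disappoints, pre-stain counts and matched aliquots stained each way will separate faintness from physical loss. Enrichment loses cells, and the field holds small ones less firmly.

Support for this recipe rests on a few cultured lines, so I cannot promise the clinic the same recovery. Cells without any cytokeratin will stay invisible.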